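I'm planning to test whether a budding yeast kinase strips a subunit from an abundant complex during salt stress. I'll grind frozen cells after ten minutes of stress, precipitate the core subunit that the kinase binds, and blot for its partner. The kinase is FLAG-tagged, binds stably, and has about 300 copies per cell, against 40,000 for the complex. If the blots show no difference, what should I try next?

Look first at who is in your sample, because it groups together molecules with different histories. A contrast fades when one of the groups being compared is a mixture. In cultured cells, the protection given by a resting state looks weak if the "dividing" group includes many cells that enter rest under stress and survive well.

Your stressed sample is similarly mixed. With one kinase per complex, fewer than 1% can be occupied at once, and the remainder may be just like the control. Unless stripped complexes build up after release, a flat blot would tempt you to dismiss even a drastic effect. For your kinase this is only a suspicion, but it can be checked.

Make the kinase your bait and measure the partner-to-core ratio in its eluate. Start with milligrams of extract, and confirm that your buffer recovers the core subunit above an untagged control. Then blot kinase, core and partner from stressed and unstressed cultures. Remodeling should lower partner/core while core/kinase stays level. If the two subunits decline in proportion, the kinase is just holding fewer complexes.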